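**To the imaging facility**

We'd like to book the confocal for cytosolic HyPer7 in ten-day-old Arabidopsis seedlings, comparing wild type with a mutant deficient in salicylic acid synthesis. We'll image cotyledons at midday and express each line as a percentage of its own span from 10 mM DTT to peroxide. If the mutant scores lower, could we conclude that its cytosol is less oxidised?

**Reply**

Not from that score alone. Your correction assumes that both lines answer the calibration treatment in the same way, and corrections create differences when such assumptions fail. In RNA sequencing, scaling every gene by total reads leaves false trends in genes that don't rise in proportion.

For you, the assumption is that DTT drives both lines to their minimum. If it leaves the mutant high, identical resting ratios would yield a lower mutant score.

DTT can actually oxidise HyPer7 in salicylic-acid-depleted Nicotiana benthamiana, probably by stimulating peroxide production. In Arabidopsis that is only a suspicion, so please book time for DTT and mock treatments of both lines, read at three minutes. DTT should lower the ratio. If it doesn't, try cytosol-targeted ascorbate peroxidase alone as the floor, validated against seedlings without it. Alternatively, given similar peroxide maxima, report both lines on an explicitly wild-type-referenced scale. Claim a difference only if the raw ratios show it too.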